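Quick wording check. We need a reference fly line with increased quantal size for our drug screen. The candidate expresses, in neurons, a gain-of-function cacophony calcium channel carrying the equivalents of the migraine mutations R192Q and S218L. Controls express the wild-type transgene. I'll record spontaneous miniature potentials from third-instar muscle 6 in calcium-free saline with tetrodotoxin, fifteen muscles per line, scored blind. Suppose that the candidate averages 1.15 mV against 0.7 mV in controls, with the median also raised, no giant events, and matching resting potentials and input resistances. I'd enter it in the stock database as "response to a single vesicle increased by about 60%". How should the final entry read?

Our arithmetic is fine, since 1.15 over 0.7 is an increase of about 64%. What we need to ask is whether anything other than a bigger response to one vesicle could give us those numbers. A muscle with different passive properties could, but matching resting potentials and input resistances make that unlikely. Blind scoring deals with selective event picking, and the wild-type transgene controls for expressing extra channel.

Could we be looking at nerve firing, or a few huge events dragging up the mean? Tetrodotoxin removes action potentials, and the raised median and absence of giants point to a broad shift. So we can trust that the typical spontaneous event is larger.

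The harder rival is two or more vesicles released almost together. Those could merge into one smooth miniature, and if common, they would raise the median without producing anything we'd call giant. Calcium-free saline weakens this explanation by largely removing influx, but it doesn't clamp calcium inside the terminal. Internal stores remain available, and a neuron that has developed with an overactive calcium channel may well have altered stores or release machinery. Chance overlap should be rare at ordinary miniature frequencies, but coordinated release doesn't depend on chance.

Larger vesicles or more muscle receptors are also possible, and either would make our proposed wording correct. However, both would be indirect effects of a channel whose main job is triggering release, and none of our measurements counts vesicles per event. That matters for a reference line, because a drug that disrupted coordinated release would appear to reduce quantal size.

We should enter: "Mean spontaneous miniature potential amplitude increased by about 60% (1.15 versus 0.7 mV in wild-type transgene controls; third-instar muscle 6, calcium-free saline with tetrodotoxin, fifteen muscles per line). Increased single-vesicle response not established; multivesicular release not excluded." We can be confident in the amplitude difference, but its cause is open, so we shouldn't list this as a validated quantal-size reference.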